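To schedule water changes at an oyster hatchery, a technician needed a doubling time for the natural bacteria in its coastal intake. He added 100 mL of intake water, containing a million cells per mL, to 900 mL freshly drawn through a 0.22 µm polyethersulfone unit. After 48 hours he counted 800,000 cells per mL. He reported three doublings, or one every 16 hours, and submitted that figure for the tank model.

Revise the figure before modelling. Such filtrate usually holds 9-15% of the intake's prokaryotes, so his 900 mL contributed about as many cells as the inoculum. Taking 12%, the initial density was 1,000,000 × (0.1 + 0.9 × 0.12) = 208,000 per mL. Doubling time becomes 48 × ln(2)/ln(800,000/208,000), or about 25 hours. This remains provisional until he repeats the incubation with the mixture counted at the outset. The cells that slip through are smaller and differ in taxonomic makeup, so the culture also represents the intake community imperfectly.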